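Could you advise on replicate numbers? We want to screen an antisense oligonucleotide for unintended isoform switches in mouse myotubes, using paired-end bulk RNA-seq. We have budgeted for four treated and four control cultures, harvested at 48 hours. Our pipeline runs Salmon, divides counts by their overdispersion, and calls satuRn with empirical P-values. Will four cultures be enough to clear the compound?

That depends on the test, because you intend to treat silence as evidence, and your pipeline joins a correction to a model that it wasn't designed for. A correction helps only if the model can use the corrected numbers, and silence is informative only if the test could have found something.

Here both conditions are doubtful. Division can move false discoveries towards the top of satuRn's list. The probable reason, still untested, is that satuRn models each transcript's share of its gene, and unequal divisors alter both share and total. Separately, it detects very little with three to five replicates. You could clear a compound that disturbs splicing, or chase the wrong off-targets.

Change the analysis before buying more libraries. Divided counts help edgeR, limma and DEXSeq, though they barely help DRIMSeq. Using edgeR 4.6 and limma 3.64 or later, import with catchSalmon, divide, and apply filterByExpr and normLibSizes. Then run glmQLFit and diffSplice, which should be much more powerful at your size while controlling false discoveries. If satuRn is compulsory, give it raw estimated counts and budget for about ten cultures per group.

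This advice rests on simulations of twofold changes, and other labs' results are mixed. Before settling on four, simulate the smallest switch that would concern you, at your own depth and variability, and check that diffSplice recovers it.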